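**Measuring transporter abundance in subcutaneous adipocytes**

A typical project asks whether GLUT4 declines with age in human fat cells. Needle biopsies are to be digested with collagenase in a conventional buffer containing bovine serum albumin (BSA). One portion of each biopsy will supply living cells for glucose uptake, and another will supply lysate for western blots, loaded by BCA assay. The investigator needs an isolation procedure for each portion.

Divide the tissue before digestion, because albumin introduced at that stage can still be present after three extra PBS washes. It inflates both the BCA value and the total protein stain, so GLUT4 is underestimated in lanes that appear properly loaded. Certain antibody combinations also show a false band near 60 kDa that can be mistaken for the transporter.

Digest the blotting portion in BSA-free Krebs-Ringer-phosphate (pH 7.4, 0.05% collagenase I, 5 mM glucose, 50 µg/mL gentamicin) at 37°C for 45–60 minutes. Strain through 250 µm mesh and wash three times in BSA-free DPBS with matching glucose and gentamicin. Freeze the cells, lyse them in SDS, and load 10 µg, normalizing to a stain-free image taken directly after transfer. The sparse evidence available suggests no loss of yield, so assess recovery and cell integrity when first adopting the procedure.

The uptake assay depends on how living cells function, and omission would need separate validation there. Retain BSA for that portion, and keep it out of every buffer used for the blotting portion.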